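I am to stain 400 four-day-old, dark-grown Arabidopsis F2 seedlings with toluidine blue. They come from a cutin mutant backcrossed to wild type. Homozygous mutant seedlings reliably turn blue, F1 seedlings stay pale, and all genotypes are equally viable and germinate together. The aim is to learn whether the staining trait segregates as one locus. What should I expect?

Losing mutants would skew the ratio, but survival and germination are equal.

I am looking at a structure well after it was first built, and a fault seen late may have arisen late. Seedlings can leak when their embryos did not, possibly because expansion strains a weak cuticle. That could happen here, but it misleads only if I use the colour to date the defect. I am using it to count homozygotes, and they are the same individuals whenever their barrier fails.

I will flood the plates for one minute with 0.05% toluidine blue and 0.4% Tween 20, rinse gently, and count. One recessive locus predicts about 100 blue seedlings and 300 pale ones, with no embryo dissection needed.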